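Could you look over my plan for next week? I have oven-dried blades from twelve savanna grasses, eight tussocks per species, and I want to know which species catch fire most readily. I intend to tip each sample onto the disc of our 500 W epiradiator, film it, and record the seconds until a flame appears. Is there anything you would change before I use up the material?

Reduce the heating first. Fine blades touching that disc can ignite instantly, leaving no delay to compare, however many tussocks you test. Support each sample on 2-mm wire mesh about 1 cm above the disc, aiming for a thermocouple reading of 370–400 °C at the empty mesh. Expect delays of roughly 1–4 s. Evidence for these settings is limited, so try spare blades of your finest and coarsest species. Raise the mesh if flames appear immediately, and lower it if blades only smoulder. Then use that height throughout.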